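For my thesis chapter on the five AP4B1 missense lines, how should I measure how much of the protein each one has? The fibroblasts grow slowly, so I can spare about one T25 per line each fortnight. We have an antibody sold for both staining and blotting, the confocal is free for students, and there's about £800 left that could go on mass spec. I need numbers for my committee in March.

I'd use quantitative western blots. AP-4 is scarce and hard to stain reliably, and a variant that leaves the trans-Golgi can look absent under the confocal even when its level is normal.

A nearly confluent T25 should give roughly 100 µg of protein, enough for several lanes, so three harvests will take about six weeks.

- Grow two or three control lines alongside, matching passage and confluence. Wash, scrape into 80 to 100 µl of cold RIPA with protease inhibitors, measure by BCA and freeze in aliquots.
- Test the antibody on control lysate first, looking for a band near 83 kDa that disappears in knockout or siRNA-treated cells. Any convenient human line will do. Check that the epitope avoids your substitutions.
- Load about 20 µg per lane on an 8% gel, starting with the supplier's antibody dilution overnight at 4 °C. Include 100%, 50%, 25% and 12.5% loads of pooled control to establish linearity and your detection limit.
- Normalise unsaturated bands to a total protein stain. Report percentage of control, plotting each harvest as one replicate, and describe missing bands as below the detection limit.

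I'd spend some of the £800 on AP4E1 and ATG9A antibodies. AP4E1 usually falls when its partner is lost, so it provides supporting evidence and a fallback if your AP4B1 antibody is poor. ATG9A accumulates at the trans-Golgi when AP-4 fails, so staining it with TGN46 makes good use of the free confocal and can reveal variants that are stable but inactive. Seed a few coverslips at each split for this.

Targeted mass spec becomes the better choice if you cannot get a specific band, but £800 may not cover assay development and replicates. Get a quote now, ask for a pilot on control cells, and freeze a spare washed pellet per line whenever you can. Aim to finish harvesting by January, leaving February for repeats.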